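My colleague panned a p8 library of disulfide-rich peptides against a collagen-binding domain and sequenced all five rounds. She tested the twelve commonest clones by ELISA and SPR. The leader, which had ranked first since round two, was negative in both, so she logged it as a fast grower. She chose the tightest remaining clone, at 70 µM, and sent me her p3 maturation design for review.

Reinstate the leader as a provisional second parent. Avidity can enrich binding that both assays miss, and weaker starters sometimes mature further, although nobody can yet say how often. Check whether the 70 µM peptide competes with its phage. Substitute each non-cysteine position individually with NNK, pan twice with and without target, and sequence. Abandon the leader if the target changes neither recovery nor preferences. Otherwise, fix its original binding loops and randomize each untouched loop separately on p8. Postpone p3 until clones improve, since monovalent display could lose them now.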